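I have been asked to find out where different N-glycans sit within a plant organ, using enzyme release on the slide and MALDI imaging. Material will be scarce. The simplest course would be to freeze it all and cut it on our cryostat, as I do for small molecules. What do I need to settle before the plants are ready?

I need to settle fixation. Unfixed frozen soybean nodules give no identifiable glycans, perhaps through loss of uncrosslinked glycoproteins during washing, while formalin-fixed paraffin sections give dozens. I'll begin with paraffin, dry the slides immediately after acidic retrieval with no water exchange, and digest with PNGase H+. Together, those last two choices uncover more glycan types than the ordinary PNGase F routine. Since outcomes depend on the lab and may depend on the organ, I'll first compare matched frozen and fixed spares. The scarce material gets embedded unless frozen performs equally well.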